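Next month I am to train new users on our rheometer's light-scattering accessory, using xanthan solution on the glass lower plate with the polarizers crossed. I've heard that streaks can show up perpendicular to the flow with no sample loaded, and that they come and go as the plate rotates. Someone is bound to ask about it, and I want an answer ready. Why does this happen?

I can tell them firmly that those streaks come from the fixture or optical path, since there is no sample to make them. Naming the culprit takes some guessing: perhaps a speck of dirt passes through the beam, perhaps a scratch does, or perhaps stressed glass alters the polarization.

What they most need to remember is that the streaks sit where flow-aligned domains would scatter, and crossed polarizers don't rule them out. A trainee could take one blank at a clear angle and later credit the xanthan with alignment it doesn't have.

I'll have each person image a whole turn of the empty cell with their intended beam position, polarizers, exposure and gain. Anyone who finds streaks will try cleaning or a clear position, redo the turn and compare xanthan patterns from before and after. For stubborn streaks, I'll offer a fixed mask sized from the blanks, explaining that it deletes real signal too and that its angles must be reported.

Nobody will interpret a xanthan pattern until they have shown me their full set of blanks.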